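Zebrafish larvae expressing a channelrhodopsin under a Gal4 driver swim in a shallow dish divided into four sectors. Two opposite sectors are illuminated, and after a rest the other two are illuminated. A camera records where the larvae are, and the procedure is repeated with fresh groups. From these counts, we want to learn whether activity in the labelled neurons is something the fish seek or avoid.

Begin with the score, PI = (larvae in light − larvae in darkness) / total larvae. Three things contribute to it: a positional preference p, a response b to the light itself, and the effect a of activating the neurons. Away from the score's limits of ±1, treat them as roughly additive.

In the first period, PI₁ = a + b + p + noise.

Swapping the sectors reverses only the positional term, so PI₂ = a + b − p + noise.

Averaging matching windows from both periods gives one score per group, with expected value a + b. Testing against zero therefore asks whether a + b is zero, although our question concerns a. Adding groups shrinks the noise and leaves b untouched. If b were +0.3, an even distribution would imply a = −0.3, which is avoidance.

To isolate a, we need animals that share b but lack the targeted activation. They should carry the same effector and a matched driver construct that does not drive expression, in the same background. Rear them alike and interleave them under identical illumination.

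The match matters because b can depend on genotype. In Drosophila, effector-carrying empty split-GAL4 controls can be attracted to red light when empty conventional GAL4 controls are not, so split lines need the empty split control. That evidence is limited and supplies no value for fish. Measure b directly and check its stability across days.

Subtraction now gives ΔPI = mean experimental PI − mean control PI, with expected value (a + b) − b = a.

Variances of independent means add, so SE = √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n is its number of groups. Form the interval ΔPI ± t × SE, using Welch's critical t value. An interval below zero indicates relative avoidance, and one above zero indicates relative approach. Call the effect negligible only if the interval lies within a margin fixed beforehand.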